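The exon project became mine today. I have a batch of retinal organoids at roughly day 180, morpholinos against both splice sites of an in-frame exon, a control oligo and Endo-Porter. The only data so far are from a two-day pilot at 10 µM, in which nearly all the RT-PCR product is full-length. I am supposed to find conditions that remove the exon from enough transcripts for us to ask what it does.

Writing these oligos off now could mean discarding ones that work. In tissue this mature, two days may catch only the start of a response that grows all month. My working expectation is something like one-third skipping four weeks after a single application, and upwards of half if I reapply weekly. Perhaps delivery and mRNA replacement are slow while the oligo lingers, though that is conjecture.

I still need to pick an oligo, so I'll begin with a quick concentration series of both. Any difference may emerge only at levels I could never use for long. The working level will therefore come from a lactate dehydrogenase assay. I expect to settle near 10 µM, since 25 µM and above tends to buy early skipping at the cost of cell damage.

Most of my organoids must go to the long experiment. I need a once-treated arm and a weekly arm, with replicates for days 7, 14, 21 and 28. Both need control oligo partners of identical age, because inclusion drifts as the retina develops. I'll write down each feed, as that sets how long the single dose remains in the well.

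For every sample, percent skipping is 100 × skipped / (skipped + full-length). Disappointing values will mean waiting or dosing again before I touch the concentration. I'll keep spares in case day 28 is highest and we need to find the peak.

Morphology belongs at the end. I'll also run quantitative PCR for the included form, whose percentage decline should mirror the gel if inclusion starts near 100% and total RNA holds steady. I must measure total RNA and protein, since protein can fall even with the frame intact. An exon-specific claim will need an all-isoform knockdown for comparison.

These expectations have a thin basis and say nothing beyond four weeks. My harvests will tell me whether they apply here.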